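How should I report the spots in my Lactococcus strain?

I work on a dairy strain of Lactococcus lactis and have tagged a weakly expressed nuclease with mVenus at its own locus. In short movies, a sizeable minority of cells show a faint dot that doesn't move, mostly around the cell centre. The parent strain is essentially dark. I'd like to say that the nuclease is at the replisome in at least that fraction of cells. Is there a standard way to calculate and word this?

**Best answer:** You need another strain before you can say that. At low expression, mVenus attached to nothing can give motionless dots in something like 30% of cells. Your dark parent accounts only for autofluorescence and noise, so your percentage is not a minimum for binding. Labs disagree about this effect and it may not apply to Lactococcus, so test it directly.

1. Remove the nuclease coding sequence from your fusion, keeping the transcription and translation signals that drive mVenus. Compare brightness and growth with the fusion strain. This is the control that matters most. Every promoter needs its own, and somebody else's value won't do.

2. Tag replisome subunits whose copy numbers per fork are known for your organism. The smallest number that clearly beats free mVenus is your detection limit. A single copy may well be lost in the background.

3. Wash stationary-phase cells, hold them in salts, confirm that they aren't growing, and image them. Your replisome markers should drop to about background. Be careful with temperature-sensitive mutants, because heat itself can reduce foci.

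4. Fix a persistence rule, such as staying within one pixel in three of four frames, and tally stable and fleeting dots separately. Call the fraction of cells with stable dots f for the fusion and b for free mVenus. Compare them over independent experiments, where gaps of a few percentage points can be ordinary scatter. If real and background dots arise independently, (f − b)/(1 − b) approximates the fraction with detectable specific foci.

5. Claim replication-associated binding only if the growing fusion beats both free mVenus and the non-replicating cells. An excess that survives without replication might be nonspecific DNA binding or slow diffusion.

Central position adds little, since background dots land there too. The share expected by chance is your scoring window's length divided by nucleoid length.

If you find no excess, write that binding was not detected at your calibrated limit. Fewer copies, short visits, or binding at a minority of forks would still be possible.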